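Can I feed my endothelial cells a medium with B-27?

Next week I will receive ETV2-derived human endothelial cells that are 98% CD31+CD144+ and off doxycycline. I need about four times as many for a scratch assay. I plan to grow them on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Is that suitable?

Yes. The insulin in B-27 would deserve attention at an earlier stage, while ETV2 is converting a high-copy stem cell clone directly. There, insulin lowers purity and plain DMEM/F12 beats richer media, though experience varies by lab and people should test their own line.

Your cells will arrive already converted, and now they need to grow. Your recipe is hECSR, which suits exactly this stage. A fourfold increase takes two doublings, and growth slows after about three from the end of induction. Use the medium as written, B-27 included.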